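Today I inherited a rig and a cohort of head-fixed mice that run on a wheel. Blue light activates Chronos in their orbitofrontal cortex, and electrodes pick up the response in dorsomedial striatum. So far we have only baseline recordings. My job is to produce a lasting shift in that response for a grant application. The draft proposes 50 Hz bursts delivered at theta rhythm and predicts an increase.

Each trace arises when light recruits cortical neurons whose axons drive the striatum. Its size reflects both excitability and synaptic strength, and it can wander without any induction. A before-and-after difference alone will therefore prove little.

The predicted increase comes from slices. Such predictions hold in certain awake circuits, but in mine both theta-burst and 5 Hz are likely to do next to nothing. Sustained 60 Hz should give a large decrease. I cannot treat 50 Hz bursts as nearly equivalent, because five minutes at 60 Hz delivers 18,000 pulses against theta-burst's 400, changing dose as well as pattern.

Reports differ among labs, and support for this pathway is slim, so I will try all three alongside a time-matched group that gets only probe flashes. I will probe at 0.2 Hz for 30 minutes on each side of induction, compute 100 × amplitude / mean baseline amplitude each minute, and pool electrodes within animals. Then I will subtract the controls' drift and attach confidence intervals. The grant should name whichever protocol passes, and claim persistence only for the period I record.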